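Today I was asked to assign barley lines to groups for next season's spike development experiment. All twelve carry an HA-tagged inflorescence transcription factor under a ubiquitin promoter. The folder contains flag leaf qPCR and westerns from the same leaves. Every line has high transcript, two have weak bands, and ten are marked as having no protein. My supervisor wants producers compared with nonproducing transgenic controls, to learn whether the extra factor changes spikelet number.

A western reports the protein that survived in the sampled tissue, and survival can differ between organs even when transcription is constitutive. These flag leaves could be clearing a factor that builds up in young spikes. If so, my ten supposed controls would include producers, and a real effect on spikelet number could vanish in the comparison. I cannot assign groups from this folder. Extracting the frozen leaves more harshly would not recover protein destroyed while they were alive.

First, I will look up when and where the native gene peaks, or measure it across wild-type organs by qPCR. I expect that to lead me to immature spikes. Dissecting them sacrifices the shoots, so I need extra transgene-positive siblings.

Next comes a small blot of spikes and leaves from one weakly positive line, two blank lines and nontransgenic barley. Transfected protoplasts will show that detection works, although with so much plasmid they say little about stable leaves.

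Alongside that, I will make leaf protoplasts from a blank line, divide them between 50 µM MG132 and DMSO alone, and take extracts at zero, two and four hours. If only the inhibitor brings up a band, proteasomal turnover becomes the likely explanation for the old results.

Then I will blot all twelve lines at a single stage in the tissue that worked, and draw up the groups from that. If they all make protein, null segregants can serve as controls.

I also need a separate activity test, either mutant rescue or an untagged comparison. A tag that weakens the factor could give us another misleading lack of effect.

Sampling by native expression rests on sparse, qualitative evidence, so my pilot has the final say. Nor will I assume that darker bands mean larger effects. For now, I will ask that seed from all twelve be kept.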